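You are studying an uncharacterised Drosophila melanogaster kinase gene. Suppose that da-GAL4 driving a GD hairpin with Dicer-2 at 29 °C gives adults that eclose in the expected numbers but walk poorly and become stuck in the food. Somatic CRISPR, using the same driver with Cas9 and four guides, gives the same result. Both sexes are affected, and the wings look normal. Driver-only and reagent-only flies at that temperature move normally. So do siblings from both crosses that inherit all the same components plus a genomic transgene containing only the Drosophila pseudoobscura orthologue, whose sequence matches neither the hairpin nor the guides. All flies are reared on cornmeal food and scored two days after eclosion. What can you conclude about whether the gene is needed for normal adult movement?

Two different methods give the same walking defect, so ask what they share and what each might do unaided. A long hairpin can silence unintended genes, and Dicer-2 can amplify that effect. Cas9 can be toxic, and four guides can cause damage beyond the intended mutation. Both methods also rely on GAL4, which can burden cells at 29 °C.

The driver-only and reagent-only flies argue against heat, GAL4 or the insertions alone being responsible. They leave open the possibility of harm from actively expressed reagents, but the rescued siblings address that. Those flies carry the same active machinery, including guides that still cut the native locus, and they move normally.

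Could the rescue transgene help for some other reason? An added UAS construct might compete for GAL4 and weaken the knockdown, but this is a genomic construct. It cannot act as a sequence decoy, because it matches neither hairpin nor guides, and it contains no neighbouring gene. Its eye-colour marker or insertion site might influence behaviour slightly, but is very unlikely to reverse a gross defect produced in two different ways.

The food deserves a thought, because warm cornmeal becomes sticky and can trap healthy flies. However, the controls face the same surface, and the rescued siblings share the rearing conditions. Normal wings argue against a simple wing deformity causing entrapment, while normal eclosion numbers make it unlikely that you are scoring a few unusual survivors.

The driver is broadly active throughout development, which limits how far the interpretation can go. The fault could lie in nerve, muscle or general metabolism, and it could arise before or after eclosion. None of those possibilities undermines the requirement itself.

You can conclude that the gene is needed for normal adult movement under these conditions, and that the pseudoobscura orthologue can supply that function. I am highly confident of this, and would report it without further controls, leaving the tissue, timing and need for kinase activity open.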